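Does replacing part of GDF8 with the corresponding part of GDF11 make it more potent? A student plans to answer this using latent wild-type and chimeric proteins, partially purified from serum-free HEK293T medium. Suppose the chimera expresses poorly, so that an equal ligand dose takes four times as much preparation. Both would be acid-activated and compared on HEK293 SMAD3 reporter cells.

The fourfold difference in volume is the telling detail. Acid-treated HEK293T preparations stimulate these reporters even without expressed ligand, so matching ligand doses does not guarantee matching backgrounds.

In a simple linear model, let d be dose, p potency and B(v) the background from volume v. Then:

Observed ratio = [p(chimera) × d + B(4v)] / [p(wild type) × d + B(v)].

This reliably approximates the potency ratio when both B terms are small. For GDF8 and chimeras in this system, most signal is specific, but that is not assured for a poor expresser.

Therefore, measure both terms. Purify empty-vector medium identically, hold it at pH 2.5 for one hour, neutralize, and assay volumes v and 4v beside untreated mock and treated buffer. Correct the neutralization if buffer responds. Test activated samples and mocks with and without 100 nM GASP1, which blocks these ligands but spares B, verifying blockade with pure mature ligand.

Accept the comparison if background cannot change its verdict. Otherwise, avoid the acid background by adding latent proteins to reporters transfected 24 hours earlier with TLL2 protease plasmid, at 50 ng per well of a 96-well plate, alongside mock, GASP1 and no-TLL2 controls.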